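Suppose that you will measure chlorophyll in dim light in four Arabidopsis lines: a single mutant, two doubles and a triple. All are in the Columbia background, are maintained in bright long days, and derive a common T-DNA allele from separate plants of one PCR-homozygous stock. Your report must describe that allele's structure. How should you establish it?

One description is being asked to cover four lines of descent. Whenever individuals are drawn from a population checked at just one spot, they may found families that differ in the unchecked surroundings. Here, a duplication that made one double paler would inflate the apparent effect of its knockouts.

Relatives can indeed differ by a large rearrangement next to the same T-DNA, probably through mixed parental seed. Both insertion PCR and ordinary growth conditions can conceal it, so no line can represent the rest.

Record each founder and collect long reads from all four lines, in the generation to be measured. Make four separate assemblies. Plot depth across several hundred kilobases either side, looking for stretches at 1.5 or 2 times the genome median, and resolve any breakpoints with split reads. Describe any line you cannot examine as homozygous for the insertion, with flanking structure undetermined.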